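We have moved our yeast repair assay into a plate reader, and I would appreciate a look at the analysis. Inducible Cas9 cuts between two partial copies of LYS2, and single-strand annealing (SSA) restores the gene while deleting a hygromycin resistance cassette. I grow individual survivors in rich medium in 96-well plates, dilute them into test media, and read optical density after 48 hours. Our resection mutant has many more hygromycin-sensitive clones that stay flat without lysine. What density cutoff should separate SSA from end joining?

No cutoff can make that assignment, because a clone may contain restored LEU2, LYS2 or another marker and yet miss a growth test. Counting flat wells as end joining could understate SSA by that whole class. The evidence for this is slim and comes from replica plates, so check your own system.

Return to the rich-medium wells and sequence the junction from at least 10–20 sensitive, Lys− clones per strain, plus parental and Lys+ controls. Complete LYS2 without the intervening cassette identifies SSA. End joining needs its own junction sequence, and wells that give no amplicon stay unresolved.

Multiply the number of double-negative wells by the fraction confirmed as SSA, add the sensitive Lys+ wells, and divide by all clones. Adjust for uninduced background and state that fraction's binomial interval.

Then test for delay in the DNA. Measure the restored junction by qPCR over time, normalized to each strain's late sample, and compare it with Cas9 cutting measured against an uncut locus. Present timing apart from survival and junction type.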